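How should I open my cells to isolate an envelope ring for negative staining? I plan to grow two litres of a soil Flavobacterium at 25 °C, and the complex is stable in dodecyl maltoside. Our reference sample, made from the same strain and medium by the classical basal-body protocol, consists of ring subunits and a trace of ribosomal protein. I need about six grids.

Best answer: That protocol sends an enzyme after something buried, and shielded material can outlast such a treatment. In some envelope preparations, lysozyme given to whole cells probably leaves wall fragments that bundle OmpA-like proteins into particles, which then swamp the target. It would pay to move the digestion to the detergent-extracted pellet if those proteins were coming through. Your reference sample shows that they aren't, with this strain and medium, so there is little to gain.

Follow the classical order. Treat the washed, intact cells with lysozyme and EDTA, lyse them with detergent, and clear the debris. Pellet the rings at high speed, band them in CsCl, and remove the salt before making your grids.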